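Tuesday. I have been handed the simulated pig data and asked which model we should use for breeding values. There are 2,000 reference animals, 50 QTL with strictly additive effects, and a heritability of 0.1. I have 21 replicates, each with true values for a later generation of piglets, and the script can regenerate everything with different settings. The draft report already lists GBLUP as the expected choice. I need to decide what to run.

Among 50 QTL, a handful usually supply much of the genetic variance. Trees can single those out, but GBLUP's uniform prior cannot. So a random forest could narrowly win, and our thin, noisy records make that likelier.

I will spend one replicate on tuning and fit both models to the remaining twenty, comparing their correlations with piglet true values pair by pair. Then I will repeat with 100 and 5,000 QTL, where the forest should slip while GBLUP holds steady. The cutoff is not well established, so I need that check.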